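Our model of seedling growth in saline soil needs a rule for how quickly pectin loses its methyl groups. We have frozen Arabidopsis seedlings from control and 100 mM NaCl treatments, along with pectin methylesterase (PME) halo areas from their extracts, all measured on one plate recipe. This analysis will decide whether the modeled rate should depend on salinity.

The existing halos will constrain only extractable activity, because salt apparently stimulates PME already present and extraction erases that ionic difference.

To decide on a salinity term, we will make three independent extracts using 500 mM KCl without NaCl, and run equal portions of each across gels containing graded NaCl additions. Sodium from the gel buffer will count toward each dose. We will include the term if halos grow with salt and 2F4 antibody blots show more de-esterified pectin in treated seedlings. Its size inside the plant will remain provisional.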